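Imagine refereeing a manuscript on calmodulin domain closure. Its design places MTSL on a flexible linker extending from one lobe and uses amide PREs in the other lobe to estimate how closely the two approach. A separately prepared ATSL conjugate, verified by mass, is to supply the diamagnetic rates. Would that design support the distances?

Work backwards from the distance. It comes from Γ₂ = R₂(para) − R₂(dia), which isolates the electron's contribution only when both samples share the same conformations and exchange behaviour. Conformers have identical masses, so only a spectrum can test that premise.

The premise fails for ATSL on the mobile arm of the carrier protein mACP9. The acetylated head group doubles several amide peaks, presumably by holding the arm in two docked states. The strongest PRE sites are among them, leaving no unique R₂(dia) for the shortest distances. Reducing MTSL in place gives single peaks near those of the probe-free protein. Whether calmodulin's linker is similarly affected is for the authors to check.

It follows that they should complete their paramagnetic measurements, then treat that very sample with five equivalents of ascorbic acid from a 200 mM stock for two hours at 25 °C. They should remeasure once the pH is confirmed and the restored peaks are steady. Any reference must show unsplit, full-intensity HSQC peaks close to those of probe-free calmodulin at the same pH and temperature.

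Request the reduced reference and the overlays, and accept the ATSL distances only if that conjugate passes.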